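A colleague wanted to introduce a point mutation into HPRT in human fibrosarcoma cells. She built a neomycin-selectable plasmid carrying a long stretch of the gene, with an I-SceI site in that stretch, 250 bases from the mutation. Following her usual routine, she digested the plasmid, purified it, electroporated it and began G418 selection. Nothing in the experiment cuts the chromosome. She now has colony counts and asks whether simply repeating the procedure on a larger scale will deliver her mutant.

Two things should change before she scales up. Free ends promote integration, but in these cells, cutting before electroporation can cost about two thirds of the colonies and may leave no targeted clones. Linear DNA may be degraded during delivery, although that is unproven. She should have the cut made inside the cell, using 10 micrograms of circular donor and about 13 micrograms of a plasmid expressing nuclear-localized I-SceI in 0.8 mL.

She should also move the site about 1 kb from the mutation, keeping homology on both sides. At 250 bases, most targeted clones would probably lose her edit.

The evidence for both changes is narrow, so she should pilot this mixture beside pre-cut donor and uncut donor without nuclease, matching total DNA with empty vector. About 500 unselected cells per condition will give the plating efficiency. Integration frequency is then resistant colonies divided by the product of cells plated and plating efficiency.

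Even then, only around one colony per thousand may be targeted. Candidates need PCR across both junctions, loss of the unmodified product and sequencing.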